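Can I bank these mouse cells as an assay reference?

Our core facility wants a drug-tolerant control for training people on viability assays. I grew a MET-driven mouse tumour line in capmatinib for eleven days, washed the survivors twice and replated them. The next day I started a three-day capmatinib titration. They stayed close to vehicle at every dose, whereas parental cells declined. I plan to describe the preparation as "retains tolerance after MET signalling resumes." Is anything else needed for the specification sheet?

You need evidence that MET signalling did resume. Two washes replace the medium, but the target may remain inhibited inside the cells. In that case, every well in your titration, including vehicle, starts out suppressed, and extra capmatinib has little left to do. The cells may be truly tolerant while the curve overstates how much. Growth-rate metrics cannot settle this, since they also depend on those vehicle wells.

Start by preparing a batch exactly as trainees will, including any freezing and thawing. Take lysates 0, 1, 3, 7 and 15 days after washing, and at the start and end of the titration. Blot phospho-MET and total MET next to untreated parental cells and survivors that never left capmatinib. Calculate the phospho/total ratio, r, for each, and then:

Recovery = (r_washout − r_on-drug)/(r_parental − r_on-drug)

Look for the first time this approaches one. Avoid using phospho-ERK or phospho-AKT as a shortcut, because other receptors can restore both with MET still off. Also avoid choosing an arbitrarily long rest, during which your reference could lose its tolerance.

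Next, pilot the assay length on parental cells. Three days may give only a shallow response, in which case you can lengthen it or specify IC30.

Then titrate four preparations: parental, maintained on drug, just washed and just recovered. Record change from time-zero counts along with percent of vehicle, and support the tolerance claim with viability-normalised caspase activity.

Should trainees use a second compound, test it on recovered cells with and without capmatinib. Killing without capmatinib supports independence from MET inhibition, while losing sensitivity and tolerance together decides nothing.

Direct evidence for slow recovery is sparse and may not extend to capmatinib. If your blot shows a prompt return, keep your current timing. Meanwhile, the sheet should read "weak response to rechallenge one day after washing; MET suppression may persist."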